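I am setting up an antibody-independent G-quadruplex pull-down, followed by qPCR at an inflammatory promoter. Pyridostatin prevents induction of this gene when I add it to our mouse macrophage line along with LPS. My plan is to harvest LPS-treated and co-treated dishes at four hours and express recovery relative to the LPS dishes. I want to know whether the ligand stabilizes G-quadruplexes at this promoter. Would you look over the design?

Pull-down recovery comes from the structures available for capture at harvest, and both of your treatments influence those. At an inflammatory promoter, either LPS or pyridostatin can raise recovery, while the two together can leave it near baseline. Dividing by your LPS sample could therefore suggest that a stabilizer removes G-quadruplexes. Working without an antibody does not protect you from this.

The essential change is to test the ligand in resting cells. Prepare a vehicle dish and a pyridostatin dish, both free of LPS, at the concentration and four-hour exposure used for your expression work. Normalize promoter recovery to input, then divide the pyridostatin value by the vehicle value. Repeat with three independent cultures. Enrichment that is reproducibly greater than one supports stabilization there.

Keep your two planned dishes as secondary conditions, and express them against that same resting vehicle. Promoter-level evidence is thin, so these four conditions are your check on how your locus behaves. Low recovery after co-treatment is compatible with strong gene repression, and high recovery with ligand alone does not prove what caused that repression.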